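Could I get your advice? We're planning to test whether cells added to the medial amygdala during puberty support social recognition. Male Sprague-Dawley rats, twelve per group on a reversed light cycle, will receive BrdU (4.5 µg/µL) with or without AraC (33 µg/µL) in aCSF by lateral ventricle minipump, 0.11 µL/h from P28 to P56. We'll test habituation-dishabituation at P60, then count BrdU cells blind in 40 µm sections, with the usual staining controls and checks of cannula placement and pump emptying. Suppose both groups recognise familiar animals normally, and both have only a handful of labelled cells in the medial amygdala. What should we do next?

Normal recognition would only tell you something if AraC had removed a population that the controls possessed. With a handful of labelled cells in both groups, you wouldn't have shown that, so the low control count is the thing to explain.

Your pump supplies about 0.5 µg of BrdU an hour, or 12 µg a day. A single 100 mg/kg injection gives a 100 g rat nearly a thousand times that. Local delivery makes up much of the gap, since dilution into roughly 100 to 200 µL of new CSF an hour yields around 10 µM, enough to label cells beside the ventricle. But the medial amygdala lies millimetres from the cannula, and nucleosides are taken up and cleared as they diffuse through tissue. There is little margin for that loss. AraC starts about ninefold higher in molar terms but takes the same route, so both drugs may have fallen short together.

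Mechanical or staining failure is less persuasive, given your checks, although an emptied pump and a well-placed cannula say nothing about penetration. Dilution of the label by division is also unlikely, because infusion continues until four days before testing. The region might truly add very few cells, but four weeks of cumulative labelling should capture dividing glial progenitors as well as any new neurons, so a mere handful is suspiciously low. An insensitive behavioural task remains possible, but refining it achieves nothing until you know cells were depleted.

I would next run a small delivery pilot, with about four rats per group receiving the same vehicle or AraC infusion and BrdU given intraperitoneally during puberty. Count the medial amygdala alongside the subventricular zone as a positive reference. Plentiful amygdala labelling in controls would implicate the original BrdU route, and the AraC group would show whether suppression reaches that far. I think poor exposure is the likeliest explanation, though far from certain, and I'd draw no conclusion about social recognition until that pilot is counted.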